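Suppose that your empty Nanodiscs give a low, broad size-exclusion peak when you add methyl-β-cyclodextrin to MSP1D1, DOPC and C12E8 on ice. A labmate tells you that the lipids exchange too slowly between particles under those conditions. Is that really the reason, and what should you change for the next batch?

Slow lipid exchange is a possible explanation, but it has not been demonstrated. The effect itself is established: cooler assembly in this system produces fewer, less uniform empty discs, even while DOPC remains fluid. You can correct that without knowing the cause, and a longer cool incubation is not a remedy to rely on. Prewarm the mixture for 5 minutes at 30 °C, add one mole of cyclodextrin per mole of detergent, and mix straight away. Keep it at 30 °C for 10 minutes at 100 µl, or 15 minutes at 1 ml.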